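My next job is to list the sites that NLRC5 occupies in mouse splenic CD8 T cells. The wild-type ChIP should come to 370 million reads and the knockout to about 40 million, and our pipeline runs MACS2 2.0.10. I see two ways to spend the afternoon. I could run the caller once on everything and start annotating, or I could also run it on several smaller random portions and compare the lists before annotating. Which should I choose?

I should take the second route. With this factor, this version and a much shallower knockout, a default call on over 300 million reads gives only about half the peaks that 30 million give. Real targets are among the losses, so the single run would have me annotating an incomplete list.

The cause might be how MACS2 scales for the unequal depths, or it might be absolute depth, in which case buying more knockout reads might not help. Subsampling reduces both.

So I need six runs, one on the complete ChIP library and five on random draws of 30 million reads, all against the same knockout with defaults at q = 0.05. I will line up the intervals and pull out those that keep appearing in the draws but not in the complete run. Agreement between draws could reflect a shared library artifact, so I will test those sites by ChIP-qPCR in wild-type and knockout cells.

If they hold up, I annotate a list built from the draws. If the complete run already includes every recurring peak, I annotate that.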